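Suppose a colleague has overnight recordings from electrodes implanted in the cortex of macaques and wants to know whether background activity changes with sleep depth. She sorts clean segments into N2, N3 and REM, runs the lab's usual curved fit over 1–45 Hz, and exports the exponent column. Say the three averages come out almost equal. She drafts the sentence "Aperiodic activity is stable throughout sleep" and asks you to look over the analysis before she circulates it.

Compare the stages by where the spectrum bends before calling anything stable. The curved model is log10 P(f) = b − log10(k + f^χ), with offset b and exponent χ, and its bend lies at the knee frequency, k^(1/χ). Her export leaves that quantity out.

The omission matters because equal exponents can accompany quite different spectra. In regional bipolar recordings from people with focal epilepsy, this exponent hardly moves across N2, N3 and REM, while the knee drops clearly in N3. Whether macaques behave likewise is something her own data must settle.

She should make Welch spectra from 15-second Hamming windows overlapping by half, then fit each twice in specparam, once with k free and once with k at zero. Suitable peak settings are a maximum of eight, widths of 1–12 Hz, minimum height 0 and threshold 2. The second fit gives the ordinary straight-line exponent. It may disagree with her first result, since lowering a bend steepens a line drawn across it.

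Next she should score both fits within each stage using BIC = N·ln(MSE) + p·ln(N), for N frequency bins and mean squared error MSE. The count p includes three parameters per peak, plus two for the line or three for the curve. Smaller is better, though a margin below 2 says little. If the line wins, its exponent is the measure to use.

Otherwise, she should measure slopes well below and well above the knee. Flat lower portions and upper slopes that agree across sleep stages let her report a difference as a knee shift. Without those, she should publish both slopes and offer the knee only as a description, which is also its status if there is too little range to check.

My recommendation is to withdraw the drafted sentence and rewrite it from a stage comparison of knee frequency, with both exponents shown alongside.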